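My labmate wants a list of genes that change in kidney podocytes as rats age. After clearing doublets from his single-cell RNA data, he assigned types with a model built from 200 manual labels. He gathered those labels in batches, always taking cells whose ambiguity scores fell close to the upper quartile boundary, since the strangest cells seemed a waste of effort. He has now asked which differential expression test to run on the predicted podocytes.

Revisit the assignments first, since misclassified cells can distort any gene list. His moderately ambiguous picks are likely to have taught the model less than random cells would have. With doublets already removed, he has little reason to avoid the extreme cases.

He should rebuild the training set by scoring unlabeled cells with entropy, −Σ p log₂ p across predicted type probabilities, labeling the top ten, and refitting after each batch. Suspicious cells can be discarded on inspection. The improvement varies, so he should measure it against random selection on annotated kidney data.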